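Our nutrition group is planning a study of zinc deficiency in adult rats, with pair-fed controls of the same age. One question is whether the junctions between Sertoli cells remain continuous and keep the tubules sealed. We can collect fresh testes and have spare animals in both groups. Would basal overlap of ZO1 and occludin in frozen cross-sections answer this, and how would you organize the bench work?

Overlap alone won't answer it. In adult mice lacking claudin-11, it survives in sections even though whole-mounted tubules show fragmented ZO1 and antibody-sized tracers cross the barrier. That result can't be assumed for zinc-deficient rats, but if it carries over, you would miss serious damage. Compare both views in a few rats per diet, starting from these mouse protocols.

Freeze one testis, cut 8 μm sections and air-dry for 30 minutes. Fix in 95% ethanol on ice for 30 minutes, then acetone for 1 minute. Stain ZO1 alongside occludin, JAM1 and claudin-3.

Use the other for whole mounts:

1. Decapsulate it fresh and separate the tubules in phosphate-buffered saline (PBS).
2. Give them 5 minutes in 1 mg/ml collagenase at room temperature, and wash.
3. Fix in PBS containing 1% paraformaldehyde and 2 mM CaCl₂ for 5 hours at 4°C, and wash.
4. Permeabilize in PBS containing 0.25% Triton X-100 and 0.05% Tween 20 for 25 minutes, and wash.
5. Block for 1–2 hours in PBS containing 5% bovine serum albumin, 10% fetal bovine serum and 0.1% Tween 20.
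6. Incubate with ZO1 antibody overnight at 4°C. Wash, add secondary for 1–2 hours, wash and mount.
7. Project near-wall confocal stacks and score outlines without knowing the diet.

Fragmented controls mean you should adjust the preparation first. If only deficient whole mounts are fragmented, abandon cross-sections for continuity, and try grazing sections of undigested tubules from both groups to exclude handling damage. Abnormalities in both views let you screen with sections. Two normal views support continuous ZO1.

For sealing, inject separate fresh testes interstitially with 10 mg/ml sulfo-NHS-LC-biotin in PBS containing 2 mM CaCl₂. Mice take 15 μl, so establish the rat volume in controls. Leave on ice for 30 minutes, fix, section and detect biotin. Report a seal to this tracer only if it stops at the junctions.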